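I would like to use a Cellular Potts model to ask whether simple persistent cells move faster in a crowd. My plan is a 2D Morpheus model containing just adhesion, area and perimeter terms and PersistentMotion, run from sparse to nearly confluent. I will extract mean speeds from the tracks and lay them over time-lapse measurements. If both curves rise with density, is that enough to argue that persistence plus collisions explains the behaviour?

Run the entire density series a second time with ConnectivityConstraint added and nothing else altered, before you argue anything from the overlay. Include an isolated cell to confirm that it can still migrate.

The model you describe speeds up with density, and the same model slows down with density once each cell has to remain in one piece. Agreement with your microscope data could therefore have you crediting biology for a trend that a single simulation option reverses.

You should also compare persistence. After dropping the equilibration period, fit φ·exp(−τ/τp) to the directional autocorrelation at lags τ above zero, with φ as a free amplitude, and look at the fit before accepting the persistence time τp. Unconstrained PersistentMotion cells gain speed without gaining persistence, whereas real HCC38 breast cancer cells, for example, gain both. Local streams are no support either, because models with the wrong density trend also produce them.

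If the rise survives your second series, keep it and investigate its mechanism. Otherwise, report it as dependent on the connectivity setting and drop the proposed explanation.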